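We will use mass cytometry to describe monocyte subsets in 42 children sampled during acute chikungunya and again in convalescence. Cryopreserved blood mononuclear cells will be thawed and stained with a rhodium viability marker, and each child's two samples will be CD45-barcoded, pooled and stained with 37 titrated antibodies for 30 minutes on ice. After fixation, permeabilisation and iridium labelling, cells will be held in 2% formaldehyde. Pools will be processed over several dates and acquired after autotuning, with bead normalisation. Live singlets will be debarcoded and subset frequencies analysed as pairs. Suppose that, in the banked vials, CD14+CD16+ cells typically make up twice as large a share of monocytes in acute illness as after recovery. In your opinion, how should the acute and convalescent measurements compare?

Let's imagine we get the wrong ratio even though the beads, viability stain and barcodes all look fine. Working backwards, beads correct detector drift but cannot see differences in thawing or staining, so a weak CD16 stain one day could shift cells across our gate. To create or erase a twofold change, though, that error must treat acute and convalescent cells very differently. Each child's two samples share one tube, cocktail, fixation and acquisition, so day effects act on both. They may add scatter between children, but should leave the paired contrast largely intact.

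That leaves the steps before pooling. Activated monocytes might die or stick to plastic during thawing, and we cannot count cells that never reach the instrument. To erase the difference, we would need to recover acute CD14+CD16+ cells roughly half as well as other monocytes, or worse, with no matching loss in convalescence. Some selective loss is plausible, but that much is unlikely with prompt, matched handling and good viability.

We should therefore see CD14+CD16+ cells making up about twice the share of monocytes in acute illness, for example 20% against 10%. Individual ratios will vary, but the paired design should recover the difference in the vials.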